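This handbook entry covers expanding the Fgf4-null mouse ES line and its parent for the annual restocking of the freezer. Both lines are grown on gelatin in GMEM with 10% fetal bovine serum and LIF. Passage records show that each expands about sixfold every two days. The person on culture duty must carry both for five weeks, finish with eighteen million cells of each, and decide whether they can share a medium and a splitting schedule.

Assigning the mutant a special medium and a slower schedule because of its genotype would add work and introduce a needless difference between the lines. The severe slowdown seen in Fgf4-null cells arises during long-term culture in serum-free 2i+LIF. Under those conditions, the precaution is to add 10% fetal bovine serum and withdraw it at least a day before experiments. That advice comes from one laboratory's experience and does not establish a defect in serum+LIF. Our cultures contain serum throughout, so use the ordinary shared routine.

1. Thaw both lines onto gelatin in the usual serum+LIF medium. Use the same serum lot for both, because lots differ in how well they support ES cells.

2. Feed daily and passage both lines every two days. Regular handling prevents the overcrowding that encourages differentiation.

3. Count at each passage and calculate the fold expansion, F, by dividing cells harvested by cells seeded. Split at about 1:6 while F remains near six, since splitting more thinly than 1:F lowers the density each time.

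4. Start the final expansion two passages before freezing. The minimum seed for N cells after k passages is N/F^k, so eighteen million divided by 36 gives 500,000 cells per line. Seed somewhat more to cover handling losses.

5. Keep the normal growth log, adding log2(F) doublings at each passage. If either line drifts, check seeding density, LIF, the serum lot and mycoplasma status, as you would for any ES culture.

6. Freeze both lines while they are actively growing, because such cultures recover best. There is no reason to withdraw serum before banking. Record the genotype, passage number and medium so that the next user can reproduce the conditions.

7. Thaw one vial of each line and confirm recovery and genotype before retiring the old stocks. This catches a failed freeze or a labeling error while it can still be corrected.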